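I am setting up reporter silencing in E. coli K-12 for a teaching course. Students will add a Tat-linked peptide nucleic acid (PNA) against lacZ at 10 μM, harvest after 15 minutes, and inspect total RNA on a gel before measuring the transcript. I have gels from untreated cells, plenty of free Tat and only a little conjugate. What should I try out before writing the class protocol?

The usual economy is to test a fast hot formamide prep on cells given free peptide, but that can approve an extraction that fails with the conjugate. In Salmonella, Tat-PNA followed by hot formamide leaves 23S and 16S rRNA at distinctly altered apparent sizes, and columns do not correct this. Lysozyme lysis with those columns gives normal bands. The effect is not known with free Tat or 5 μM conjugates of the carriers KFF and RXR. E. coli may behave differently, so spend some conjugate finding out.

Set up untreated, free Tat, targeting Tat-PNA and scrambled Tat-PNA cultures, allowing about five million cells per extraction. Stabilize with RNAprotect Bacteria, divide each culture, and pellet. Extract one half in hot formamide. Give the other 5 minutes at room temperature in TE (pH 8.0) containing 0.5 mg/mL lysozyme, followed by 3.5 volumes of RLT. Purify both on miRNeasy columns at 60% ethanol.

Compare equal loads on a denaturing gel, and adopt the lysozyme prep once its treated and untreated bands match.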